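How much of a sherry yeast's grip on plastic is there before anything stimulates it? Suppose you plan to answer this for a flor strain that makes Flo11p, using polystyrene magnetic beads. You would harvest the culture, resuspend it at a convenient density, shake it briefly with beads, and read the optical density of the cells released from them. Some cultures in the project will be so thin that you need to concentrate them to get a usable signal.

A hasty result would credit the resting yeast with any binding that harvesting had added. To see why, follow the signal back. Optical density reports cells recovered from beads, and their number depends on the state in which they met those beads. Write the reading as R = B × h, where B is the untouched baseline and h is the effect of harvesting. Replicates all share h, so averaging cannot remove it.

In Saccharomyces cerevisiae displaying Als5p, one spin with gentle resuspension raises initial adhesion and aggregation about 1.7-fold, even in the same medium. Shear may cluster the adhesins, or pelleting may leave clumps that are captured whole. Flo11p is untested, so treat h as unknown here.

Assaying never-centrifuged cells in their buffered growth medium gives B directly, which makes it the default. Because that would cost you the thin cultures, measure h:

1. Grow at least two cultures in a buffered medium suited to the strain, to a density you can assay directly.
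2. Gently pipette six 1 ml aliquots from each. Leave three untouched. Spin three at your intended setting and gently resuspend them in their own medium at the original volume.
3. Inspect both sets for clumps under a microscope.
4. Add one bead per ten cells. Start with 10 minutes at 170 rpm and 24°C, keeping the shaking identical throughout.
5. Collect the beads magnetically and wash once with 500 µl TE buffer.
6. Shake gently in 300 µl of 1 M NaOH for 20 minutes, remove the beads, and read the OD600 of 200 µl.
7. For each culture, calculate h as the spun mean divided by the untouched mean.

Keep the spin if clumping matches and h equals 1 within the precision you need. Otherwise, take your baseline from cultures dense enough to go straight from flask to beads.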